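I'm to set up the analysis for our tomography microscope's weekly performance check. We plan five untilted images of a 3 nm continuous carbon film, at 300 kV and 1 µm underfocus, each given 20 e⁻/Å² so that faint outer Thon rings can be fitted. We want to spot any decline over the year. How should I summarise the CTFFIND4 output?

Any summary assumes that a generous exposure lets the fit see further, and I know that can fail. On lamellae, added dose raises confidence while fitted resolution stays tied to thickness, probably because rings from different heights overlap and cancel. A chart of such fits could say more about the specimen than the microscope.

That cancellation requires an appreciable range of heights, however. An untilted 3 nm film spans about 3 nm of defocus, against a couple of hundred in a lamella, so its front and back give practically identical rings. Carbon also tolerates this dose, and the extra electrons will do their ordinary job of lifting weak rings above shot noise.

I'll keep the exposure at 20 e⁻/Å², chart the median and range of the five fitted resolutions each week, and flag any sustained worsening.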